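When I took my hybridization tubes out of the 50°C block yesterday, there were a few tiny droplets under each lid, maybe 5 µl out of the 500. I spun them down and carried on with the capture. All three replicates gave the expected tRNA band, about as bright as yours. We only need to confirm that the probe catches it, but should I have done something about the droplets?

No, spinning them down was exactly right. The droplets are condensation, which forms because the lids are cooler than the block. Losing 5 µl from 500 concentrates the buffer by only about 1%, too little to affect hybridization, and the spin returned that water anyway.

The expected band in all three replicates shows that the probe catches your tRNA, so there's nothing to repeat. Keep giving the tubes a quick spin before opening them, and carry on with the same protocol.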